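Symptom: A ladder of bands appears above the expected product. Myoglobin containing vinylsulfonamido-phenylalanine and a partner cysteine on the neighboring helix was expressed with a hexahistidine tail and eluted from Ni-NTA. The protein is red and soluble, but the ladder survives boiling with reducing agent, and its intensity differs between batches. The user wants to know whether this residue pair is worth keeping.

Most people would move the cysteine first, but tagging and nickel purification can make even a good pair oligomerize. Keep the pair and place a TAA stop before the tag, since later cleavage may be too late. Purify by cation exchange at pH 6.0 with a 10 to 500 mM NaCl gradient, avoiding truncated products. Concentrate, leave overnight near pH 8.5 to promote closure, and only then judge the site. Support for this remedy is limited and its mechanism is unknown, so compare both preparations in adjacent lanes.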